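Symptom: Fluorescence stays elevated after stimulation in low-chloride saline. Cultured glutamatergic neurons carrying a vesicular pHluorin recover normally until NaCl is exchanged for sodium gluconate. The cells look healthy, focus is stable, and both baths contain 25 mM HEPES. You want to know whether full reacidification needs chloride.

The usual response is to remake both baths with carefully matched HEPES. That is insufficient, because chloride removal makes final vesicle pH sensitive to trapped buffer. Instead, test chloride, gluconate and methanesulfonate in 5 and 25 mM HEPES each. Time acidification by fitting the fluorescence decay during a rapid pH 5.25 quench just after stimulation. Expect lower HEPES or methanesulfonate to restore full recovery while acidification remains slow. If so, attribute only the slowing to chloride loss. Evidence is limited, so check both outcomes in your cells.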